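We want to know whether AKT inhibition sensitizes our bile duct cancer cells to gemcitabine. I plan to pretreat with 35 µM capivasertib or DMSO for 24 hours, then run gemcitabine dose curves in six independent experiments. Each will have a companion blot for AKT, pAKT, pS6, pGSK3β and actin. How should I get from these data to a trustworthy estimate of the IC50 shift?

Decide first which experiments will count, using reduced downstream phosphorylation as the test and allowing total AKT to fall. Your pretreatment can deplete AKT protein, so the customary demand for constant AKT could remove well-inhibited cultures and bias the shift.

Express each band as (band/actin with capivasertib) / (band/actin with DMSO). Include an experiment if actin is even and pS6 and pGSK3β meet your limits for reduction. AKT loss is not required. Set those limits from about three pilots before running any curves, and confirm that DMSO compared with DMSO fails. Let the pilots define the pAKT expectation too, since the usual increase is not universal and a decrease is possible. Check viability at the end of pretreatment.

For each included experiment, normalize both curves to their own wells without gemcitabine, fit them, and calculate log(IC50 with capivasertib/IC50 with DMSO). Average these values, calculate a confidence interval, and convert back to a ratio. A ratio below one suggests sensitization, although attributing it to AKT at this dose needs independent evidence.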